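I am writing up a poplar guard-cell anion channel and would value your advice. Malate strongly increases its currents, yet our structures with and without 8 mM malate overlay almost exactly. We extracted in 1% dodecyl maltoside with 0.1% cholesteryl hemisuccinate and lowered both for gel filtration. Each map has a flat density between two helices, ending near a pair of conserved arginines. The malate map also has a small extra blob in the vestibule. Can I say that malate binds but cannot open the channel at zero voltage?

The flat density ending at the arginines could be cholesteryl hemisuccinate (CHS). Its sterol can wedge into a fenestration while its succinate occupies a malate site, apparently keeping the pore plugged with lipid. Micelles concentrate it, so millimolar malate may not displace it. Your vestibule blob could be malate without excluding competition at the arginines.

1. Fit CHS into that density in both maps, and see whether its head group reaches the likely malate contacts.

2. Above all, purify again with CHS absent from extraction onward. Hold other conditions steady. If stability suffers, try exchanging from dodecyl maltoside into lauryl maltose neopentyl glycol (LMNG), with a matching CHS control. Collect data with and without malate so that you can assign any change to its cause.

3. Run focused classification on the pore and fenestrations, imposing no symmetry and giving every dataset equal effort. Judge classes by their contents and side chains, since losing a plug may shift the backbone by only about an ångström.

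4. Assign the leftover densities. Chains of 16–18 carbons point to phospholipid, whereas dodecyl maltoside has twelve and LMNG tails have about ten. Lipid extraction and tandem mass spectrometry can confirm that a lipid is present, though not where it sits.

5. Calculate pore radii with the lipids included and then deleted. This separates a plug from a protein constriction. Bare chloride needs a radius of about 1.8 Å.

6. Mutate the proposed contacts and measure malate responses by patch clamp. Simulate permeation under voltage, because a wide class may still need to rearrange to conduct.

The case for competition is indirect and rests on one channel, and lipid gating in native membranes is unproven. At present, your paper can say only that no malate-dependent conformational change was detected with CHS present. Should the new preparation behave like the old, pursue bilayers and voltage.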